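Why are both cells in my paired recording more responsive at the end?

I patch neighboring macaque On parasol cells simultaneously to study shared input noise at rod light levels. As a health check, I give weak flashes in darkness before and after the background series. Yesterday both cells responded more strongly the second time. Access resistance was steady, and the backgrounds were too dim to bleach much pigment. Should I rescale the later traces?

Don't rescale, because stable cells can do this. Darkness engages a nonlinearity that trims weak responses, leaving gain just under its maximum. Prior illumination seems to relax it without needing significant bleaching, and a few dark minutes may not restore it. Your check therefore mixes light history with drift.

For your next pair, use fresh tissue and complete the dark recordings first. Then measure a fixed weak flash response on roughly 0.05 isomerizations per rod per second, confirming linearity. Return there between backgrounds, and omit segments showing lasting gain changes beyond trial-to-trial uncertainty.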